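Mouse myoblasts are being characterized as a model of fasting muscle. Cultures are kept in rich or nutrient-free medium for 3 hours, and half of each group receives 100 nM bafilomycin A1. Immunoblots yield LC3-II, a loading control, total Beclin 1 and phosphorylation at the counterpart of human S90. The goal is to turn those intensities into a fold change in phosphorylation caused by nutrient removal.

A phospho-band reflects both the amount of protein and the fraction modified. Dividing by total Beclin 1 gives a value P proportional to that fraction.

Let b be resting P and s the increment from starvation. The drug-free cultures yield b and b + s, so the desired quantity is:

P(starved)/P(fed) = (b + s)/b.

If bafilomycin only stopped degradation, the treated pair would give the same answer. But inhibiting the vacuolar ATPase can generate reactive oxygen species, and S90 responds to stress. Treated fed cells therefore yield b + d, while treated starved cells yield b + s + e. Their ratio is (b + s + e)/(b + d).

Even equal positive drug increments pull this ratio toward one. Since e need not equal d, subtracting a common correction is also unjustified. Only the drug-free pair isolates starvation.

The drug effect is known only qualitatively, from human cancer cells, so estimate d in myoblasts as the difference between the fed lanes. Repeat that pair after 1 hour of 5 mM N-acetylcysteine. If d falls toward zero, an oxidative origin is supported.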